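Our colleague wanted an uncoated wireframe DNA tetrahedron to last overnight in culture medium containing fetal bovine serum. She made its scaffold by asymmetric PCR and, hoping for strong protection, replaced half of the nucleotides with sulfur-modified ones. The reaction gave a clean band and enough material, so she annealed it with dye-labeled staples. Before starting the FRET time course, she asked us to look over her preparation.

Remake the scaffold with 20% α-thio-dNTPs, using 40 µM thio and 160 µM normal nucleotide for each base. Her clean band is misleading because folding fails well before PCR does. It suffers at 35%, and at 50% the particles misfold and degrade readily. Extra staples are unlikely to help. Around 15–20%, expect roughly twice the unmodified survival after ten hours in serum. That estimate rests on one geometry in mouse serum, so she should compare her tetrahedra with an unmodified control, first by microscopy and then by FRET in her own medium.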